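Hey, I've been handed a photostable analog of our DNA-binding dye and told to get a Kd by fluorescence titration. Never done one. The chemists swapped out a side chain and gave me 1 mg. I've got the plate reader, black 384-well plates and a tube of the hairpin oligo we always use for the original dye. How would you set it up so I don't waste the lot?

Hold the dye at a low, fixed concentration and titrate the hairpin, assuming the analog brightens on binding like most DNA dyes. You have plenty: at a molecular weight of 500, 1 mg is 2 µmol, and a whole plate uses under 1 nmol.

Get the exact mass and salt form from the chemists, dissolve it to 5 mM in dry DMSO, and freeze small aliquots in the dark. Then run a pilot with the original dye alongside:

- Use the original dye's buffer, or 10 mM phosphate, 100 mM NaCl, pH 7.4. Add 0.01% Tween 20 to limit sticking.
- Check the hairpin concentration by A260, heat it to 95 °C for five minutes and snap cool on ice to favor hairpins over dimers.
- Scan the analog with and without excess DNA to choose wavelengths, as the side chain may shift them.
- Make 16 twofold hairpin dilutions starting at 10 µM. Mix 20 µL of each with 20 µL of 20 nM dye, in triplicate, giving 10 nM dye and up to 5 µM DNA.
- Include buffer, dye alone and the DNA series without dye, keeping DMSO equal and below 1%.
- Spin the plate, leave it 30 minutes in the dark, and set the gain on the brightest well. Reread at an hour to confirm equilibrium.

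Subtract the DNA blanks and fit signal against total hairpin with the quadratic binding equation, which allows for depletion and assumes one site per hairpin. You want a clear plateau and points spanning tenfold either side of Kd.

If Kd comes out near or below the dye concentration, lower the dye and repeat. If there's no plateau, add more DNA. If binding barely changes the brightness, try fluorescence polarization. If binding is still much weaker than the original's, ask whether the old side chain contacted the bases. Losing such a group can change which sequence a dye prefers, so in that case try matched hairpins with one or two AT/GC swaps in the site before calling it a poor binder.

Once the original dye gives its usual value, repeat on three separate days with fresh dilutions, and report the hairpin sequence, buffer and temperature with your Kd.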